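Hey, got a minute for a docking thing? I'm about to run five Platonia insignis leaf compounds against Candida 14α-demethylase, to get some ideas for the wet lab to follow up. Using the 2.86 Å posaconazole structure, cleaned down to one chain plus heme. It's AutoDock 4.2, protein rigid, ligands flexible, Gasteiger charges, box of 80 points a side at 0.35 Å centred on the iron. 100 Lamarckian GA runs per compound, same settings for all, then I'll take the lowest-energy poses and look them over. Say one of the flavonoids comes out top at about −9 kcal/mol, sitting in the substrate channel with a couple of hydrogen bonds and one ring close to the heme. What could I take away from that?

I'd first ask whether identical settings really make the errors cancel. They only partly do, because the compounds differ in size and hydroxyl count, and AutoDock tends to reward extra contacts. Its errors are roughly 2–3 kcal/mol, so a lead of 1 kcal/mol wouldn't establish the best binder, though it needn't rule out a useful candidate.

Then I wonder whether the pose could be an artefact. The rigid pocket was shaped around posaconazole, and Gasteiger charges describe heme iron poorly. That would matter greatly if you claimed iron coordination, but much less for simply fitting a flavonoid into a roomy channel. The 28 Å box covers the heme pocket and inner channel, and 100 runs should sample a modest ligand adequately. Individual hydrogen bonds remain tentative at 2.86 Å.

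So I'd take away what you're after: this flavonoid plausibly fits where it could obstruct substrate access, and it is a reasonable one to test. The −9 isn't a measured affinity or evidence of inhibition. I'd check that the pose recurs in a well-populated cluster and that posaconazole redocks sensibly, then suggest an MIC followed by sterol profiling or a CYP51 assay.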